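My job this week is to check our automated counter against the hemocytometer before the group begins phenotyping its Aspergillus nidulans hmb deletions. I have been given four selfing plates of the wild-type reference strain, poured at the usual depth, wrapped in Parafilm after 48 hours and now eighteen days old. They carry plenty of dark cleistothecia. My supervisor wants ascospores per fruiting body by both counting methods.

Ascospore yield can depend sharply on aeration in certain genotypes. An hmbB deletant would need unsealed dishes with 40–45 mL of agar, followed by perimeter sampling at four to six weeks, to show what it can produce. My plates hold wild type, though, and wild type fruits well under Parafilm, so the routine preparation is fine. I'll clean ten cleistothecia, crush each in a measured volume, count every suspension both ways and compare the paired values. I can start today with the plates I have.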